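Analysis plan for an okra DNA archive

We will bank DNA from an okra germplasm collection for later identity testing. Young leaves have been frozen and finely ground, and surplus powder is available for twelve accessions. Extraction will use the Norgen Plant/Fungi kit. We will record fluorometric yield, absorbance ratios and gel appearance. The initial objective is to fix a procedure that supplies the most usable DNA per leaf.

An eluate's yield reflects two events: DNA leaves the tissue, and it then binds to silica. Standard 65°C lysis may assist the first while hindering the second, possibly by dissolving mucilage. With this CTAB kit, young eudicot crop leaves often give about one and a half to three times more DNA unheated. Mucilaginous okra is a plausible candidate, although its response is unknown.

Lysis temperature will therefore be the primary factor. Each surplus powder will supply two 70 mg aliquots, assigned to ten minutes at either 25°C or 65°C. Buffers, mixing, clarification and elution volume will be identical.

For each accession, we will calculate d = ln(yield at 25°C / yield at 65°C). We will report exp(mean(d)) as the fold change and apply a two-sided Wilcoxon signed-rank test to d at 0.05. Any species added later will be analyzed separately, because the direction can reverse.

Quality checks will be A260/A230, ideally 2.0–2.2, and an intact high-molecular-weight band. The archive will use unheated lysis if recovery improves without loss of quality.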